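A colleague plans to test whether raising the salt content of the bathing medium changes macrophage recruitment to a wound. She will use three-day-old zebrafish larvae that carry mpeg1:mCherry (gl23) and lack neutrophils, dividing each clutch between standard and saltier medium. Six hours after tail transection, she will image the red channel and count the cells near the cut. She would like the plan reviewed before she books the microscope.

The main thing to check in a plan like this is whether red cells can be taken as macrophages. Often they cannot, because gl23 also puts its label in some neutrophils, and those arrive at the same wound. In larvae with a normal set of immune cells, I would request a cross to mpx:GFP (i114) and have cells uniformly filled with red and green scored as neutrophils. They would amount to roughly one in seven labeled cells at this timepoint.

Her larvae lack neutrophils, though, and that holds in both media. There are none to swell either count or to create a false difference between treatments. One reporter is enough, and she can follow the routine method.

She should pick red-positive larvae and split each clutch at random, so that family differences are shared between conditions. All tails should be cut at the same landmark, with the larvae moved promptly into their assigned medium. Alternating between groups during cutting and imaging will keep the six-hour interval comparable.

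At the microscope, she should capture the whole depth of every tail with identical settings. She should then code the files to hide the treatment, apply a common threshold, and outline the area between the end of the caudal vascular loop and the cut edge. Within it, she should count red cell bodies by paging through the slices, which prevents two stacked cells from being mistaken for one. Each larva contributes a single number, and the comparison between media should take clutch into account. Her methods should mention the absence of neutrophils, since it defines the animals to which the result applies.

I recommend approving the plan with no additional cross. She should book the microscope and report her red cell counts as macrophages.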